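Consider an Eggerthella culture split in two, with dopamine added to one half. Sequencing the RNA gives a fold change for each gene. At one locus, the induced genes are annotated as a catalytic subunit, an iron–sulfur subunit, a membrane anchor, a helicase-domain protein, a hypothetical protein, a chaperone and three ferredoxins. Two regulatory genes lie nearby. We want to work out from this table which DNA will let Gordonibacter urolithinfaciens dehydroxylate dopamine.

The helicase-domain and hypothetical genes rise together with the enzyme. Induction reflects what the cell deploys for dopamine, whereas annotation reflects resemblance to known proteins. An unfamiliar partner therefore appears in the fold changes but fails an annotation filter. Since one missing partner abolishes activity, it follows that the insert should contain all induced neighbors plus regulators, here dadhA–I, dadR and dadS. Indeed, dadhD–H are all necessary and their catechin counterparts cannot replace them, yet the anchor is expendable. Co-induction does not prove necessity, so confirm product by LC–MS/MS and then test deletions.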